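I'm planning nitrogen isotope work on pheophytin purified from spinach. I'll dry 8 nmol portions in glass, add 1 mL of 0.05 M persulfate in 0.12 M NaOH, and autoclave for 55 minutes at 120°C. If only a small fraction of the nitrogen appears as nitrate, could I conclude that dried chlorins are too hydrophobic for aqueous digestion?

You would be assigning a property to a compound after trying one formulation. A reagent that nearly exhausts one of its own ingredients can give the same poor recovery as an inaccessible sample. Your persulfate will use about 0.1 M of that 0.12 M hydroxide, so you might reject a workable method for the wrong reason.

Vanadyl octaethylporphine is also hydrophobic, yet strongly alkaline persulfate converts it almost completely from a dry film, with no ultraviolet pretreatment. Its low yields in weaker recipes are probably due to insufficient base. For pheophytin, that is only a suspicion.

To test it, repeat with 0.05 M persulfate in 0.5 M NaOH, including blanks. Complete conversion would give 32 nmol nitrate. Alongside, digest splits given six hours of ultraviolet in dichloromethane before drying, and omit irradiation from your method only if yields and δ15N agree.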